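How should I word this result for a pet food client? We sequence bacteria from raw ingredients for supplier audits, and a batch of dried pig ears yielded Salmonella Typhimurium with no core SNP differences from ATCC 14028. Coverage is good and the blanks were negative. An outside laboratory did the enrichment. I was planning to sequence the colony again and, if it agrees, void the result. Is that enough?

No. A second run will give the same genome whether the organism came from the ears or entered during enrichment. And 14028 has descendants in livestock and the environment that can be zero SNPs from laboratory stocks. They may keep escaping and dying out before diverging, although that explanation is an inference.

Your most useful move is to get the control-strain records from the enrichment laboratory and your own. If neither holds 14028, contamination is unlikely. If someone handled it alongside your sample, contamination becomes more plausible, even with clean blanks.

Next, have unopened product cultured independently, ideally somewhere that uses another control. While you wait, remove contaminant and sequencing-control sequences and compare the full assembly with the reference. Engineered markers signal laboratory origin, and newly gained natural plasmids or prophages suggest time outside. Most isolates have neither, whatever their origin. Also check who submitted the nearest database matches, and from what material.

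Until then, you could write: "Salmonella Typhimurium was isolated. It belongs to a lineage found both in laboratory stocks and in real infections. Its source is unresolved."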